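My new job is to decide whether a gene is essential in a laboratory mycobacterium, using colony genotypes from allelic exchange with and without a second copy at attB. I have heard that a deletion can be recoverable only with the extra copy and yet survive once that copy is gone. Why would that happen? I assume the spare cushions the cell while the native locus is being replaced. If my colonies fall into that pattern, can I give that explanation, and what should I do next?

The effect itself is real. In Mycobacterium smegmatis mc²155, a pdtaS deletion made with a copy at attB survives losing that copy and grows almost normally in standard medium. My cushioning explanation is only a guess, though. Nobody knows why the direct deletion can fail. The spare might help recovery, but chance, crossover bias or a technical fault could also account for the failures, so I should not write down a mechanism.

Fortunately I don't need one. My exchange asks whether I can isolate the mutant, and what I care about is whether it can grow. Removing the spare tests that under any of those explanations. How often other genes behave like pdtaS is not established, so I cannot rely on the odds instead.

I will begin by confirming that the native locus is deleted and that the attB copy is the only intact one. Then I need an attB-integrating vector with a resistance marker different from the resident one, in two versions, one empty and one carrying my gene. I will transform equal amounts in parallel. Without the gene-carrying version, a bare plate could just mean that the replacement had not worked.

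I will select only for the incoming marker, leaving the cells free to lose the resident vector, and keep the plates long enough for slow growers to appear. Next I will patch colonies to find those that have lost the old resistance. Candidate nulls must show no intact copy by both PCR and Southern blot. For each vector, I will divide verified swaps by micrograms of DNA and report that alongside the original colony counts.

If neither vector swaps in, I will troubleshoot or try regulated depletion. If nulls appear only very rarely, I will sequence them for suppressors. If only the gene-carrying vector swaps in, I will report support for essentiality. If the yields are similar, I will call the gene dispensable under those conditions, measure the null's growth and complement any phenotype.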